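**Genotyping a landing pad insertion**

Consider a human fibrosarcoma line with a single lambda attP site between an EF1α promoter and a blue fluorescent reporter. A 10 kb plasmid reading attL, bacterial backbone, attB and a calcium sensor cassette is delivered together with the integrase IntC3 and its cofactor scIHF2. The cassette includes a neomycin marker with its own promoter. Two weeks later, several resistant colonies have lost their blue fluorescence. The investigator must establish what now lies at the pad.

Begin by drawing the plasmid opened at attL. Although attB is the natural partner of attP, IntC3 favours attL when a donor offers both, and it brings in the entire circle. The working map is therefore:

EF1α – attP – backbone – unused attB – sensor cassette – attL – blue reporter.

A screen confined to the expected attB junctions can thus reject every targeted colony. Run four reactions on each colony, with the donor primers facing outward:

- Reaction A links EF1α to the start of the backbone.
- Reaction B links the end of the cassette to the reporter.
- Reaction C links EF1α to the start of the cassette.
- Reaction D links the end of the backbone to the reporter.

A with B indicates entry through attL, C with D indicates entry through attB, and C with B indicates a backbone-free circle. Neither colour nor resistance identifies the route.

Subclone the positives, sequence both junctions, verify internal order by PCR, and count copies using a Southern fragment that reaches flanking DNA. The preference rests on limited evidence from one locus, which is why all three outcomes are tested.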